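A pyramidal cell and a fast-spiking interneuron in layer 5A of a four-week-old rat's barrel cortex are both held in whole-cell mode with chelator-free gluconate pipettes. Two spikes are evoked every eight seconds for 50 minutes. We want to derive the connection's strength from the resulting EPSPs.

Mean amplitude is Npq: release sites times release probability times quantal size. Averaging everything assumes these stay constant, but each pipette dialyses its cell. Here, presynaptic dialysis apparently raises p even without chelator, nearly doubling EPSPs over 20–30 minutes. Failures, (1 − p)^N, therefore fall, and greater depletion lowers the paired-pulse ratio.

A fresh cell resets only its own dialysis. So hold each partner in turn for 45 minutes, replace the other, and see which replacement restarts growth. Test each connection type, since layer 2/3 stays stable. Report early amplitudes, probably nearer intact strength, separately from the plateau.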